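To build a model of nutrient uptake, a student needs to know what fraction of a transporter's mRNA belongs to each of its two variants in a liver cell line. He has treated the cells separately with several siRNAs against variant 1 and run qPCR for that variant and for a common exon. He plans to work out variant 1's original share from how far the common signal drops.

Let f be variant 1's baseline fraction. Let T, S and G be the levels of variant 1, variant 2 and the common exon relative to control, each calculated as 2^(−ΔΔCt). The common exon counts both variants, so G ≈ fT + (1 − f)S. Rearranging gives:

f ≈ (S − G)/(S − T).

The tempting shortcut, (1 − G)/(1 − T), requires S = 1. Yet an siRNA often reproducibly moves an isoform it does not match, upward or downward depending on the siRNA, though usually less than its target.

Even a modest shift matters. Suppose f = 0.5, T = 0.2 and S = 1.2. Then G = 0.7, and the shortcut returns about 0.38. A falling sibling would inflate the estimate instead.

No established range allows S to be guessed. Measure all three signals for every siRNA in three independent transfections, with an extra control transfection to gauge noise. Solve for f separately for each siRNA and check agreement. Where S is close to T, the denominator approaches zero and the estimate is unusable.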